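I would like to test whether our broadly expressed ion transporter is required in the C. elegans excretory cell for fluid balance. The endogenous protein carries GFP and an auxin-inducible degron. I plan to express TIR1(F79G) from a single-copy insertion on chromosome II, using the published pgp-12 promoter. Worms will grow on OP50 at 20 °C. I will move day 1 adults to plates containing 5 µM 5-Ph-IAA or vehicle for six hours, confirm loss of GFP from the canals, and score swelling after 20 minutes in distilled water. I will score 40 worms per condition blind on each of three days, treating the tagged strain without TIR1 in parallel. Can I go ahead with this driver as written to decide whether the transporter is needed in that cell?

The driver has to put enough TIR1 in the adult excretory cell without depleting the transporter elsewhere, so let's see where that could fail.

The pgp-12 promoter is active in the excretory cell, including in adults. A single copy could give modest expression, but TIR1 acts catalytically, and the canals share their cytoplasm with the cell body. Poor ligand access, a degron facing away from the cytosol or slow removal from the membrane could also leave protein behind. All of these should leave canal GFP, which we are already checking.

Could we lose protein in the wrong place? The hypodermis and intestine also influence fluid balance, and the canal is coupled to the hypodermis by gap junctions. However, TIR1 is far too large to cross those, and the ligand cannot trigger degradation without it. Stray expression from the insertion remains conceivable, but nothing here suggests it, and substantial depletion of our broadly expressed GFP would show in the same images. Those neighbors could make the thin canals harder to read, so we need to resolve them from the surrounding signal.

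Could we lose it too early and mistake a developmental defect for an adult requirement? The F79G variant has little basal activity, and comparing vehicle-treated worms with and without TIR1 would expose an existing defect. Treating the strain without TIR1 covers effects of the compound itself.

Finally, distilled water loads the animal with fluid that the excretory system must clear, so the challenge tests the relevant function. Blind scoring on three days lets us see whether the effect repeats.

Yes, we can go ahead as written. I am fairly confident that we will get selective depletion, and if the transporter is needed for this response, we should see excess swelling only with both TIR1 and 5-Ph-IAA.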